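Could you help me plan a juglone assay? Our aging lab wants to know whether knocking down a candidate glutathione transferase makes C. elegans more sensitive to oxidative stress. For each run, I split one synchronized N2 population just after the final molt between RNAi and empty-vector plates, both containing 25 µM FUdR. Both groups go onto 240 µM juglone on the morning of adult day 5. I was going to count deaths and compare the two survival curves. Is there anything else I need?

Your two-group comparison is the right design. Juglone assays need extra care when they compare ages, because resistance can rise until about day 3 before declining, and day 1 adults can fare worse than old ones. Labs differ on that early rise, so anyone comparing ages should check it with their own age series and other stressors. Your groups come from one population, are split after the final molt and are both tested on day 5. Adult age cannot explain a gap between them, so go ahead as follows.

1. Confirm the knockdown by qPCR in day 5 siblings. Without that check, unchanged survival would be hard to interpret.
2. Try your dose on a few day 5 control plates. Deaths should spread over enough hourly checks for you to see a shift toward earlier death. Lower the dose if they do not.
3. Pour one fresh batch of juglone plates for each run and use it for both groups, since juglone loses potency quickly. Include solvent-only plates for each group.
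4. Run at least three independent biological replicates, with twenty or more worms per group in each. Have a colleague code the plates.
5. Transfer both groups in the same session and score hourly, counting a worm as dead when it no longer responds to gentle touch. Censor lost or injured animals by the same rules in both groups.
6. Plot Kaplan-Meier curves and compare them with a log-rank test stratified by replicate. Report each replicate's median survival times as well.

If the RNAi worms consistently die sooner while their solvent controls stay healthy, conclude that the knockdown increases juglone sensitivity in day 5 adults.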